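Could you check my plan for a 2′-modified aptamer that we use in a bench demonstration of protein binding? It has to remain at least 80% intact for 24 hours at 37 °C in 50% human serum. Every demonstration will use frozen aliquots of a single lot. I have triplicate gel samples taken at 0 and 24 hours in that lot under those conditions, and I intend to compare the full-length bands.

Testing one serum against a fixed cutoff is the usual approach, and it misleads when that serum must represent others, since half-lives can differ over tenfold between sera. That situation calls for several sera, early sampling and a clinically validated benchmark. Your aptamer, however, will only encounter the lot you tested, and 24 hours is its actual working time.

Go ahead as planned. Divide each 24-hour full-length signal by its starting signal, and accept the reagent if the replicates consistently reach 0.80 and it still binds. Retest if you ever replace the lot.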